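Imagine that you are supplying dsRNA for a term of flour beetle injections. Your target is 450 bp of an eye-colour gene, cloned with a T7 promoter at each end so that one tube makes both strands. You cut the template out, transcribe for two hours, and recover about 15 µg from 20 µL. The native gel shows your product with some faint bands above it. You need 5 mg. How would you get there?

Before buying more enzyme, turn the promoters around. Facing inward, they probably send polymerases into each other's path. Facing outward, each reading its own target copy, they should give you roughly three to seven times more. Keep both copies in the same orientation so that you get complementary strands. Those upper bands may be multimers, so put three terminators after each copy, cut only in the backbone, and trim the RNA with RNase T1 before purifying. The gain is established for only a few conditions, so compare small reactions first.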